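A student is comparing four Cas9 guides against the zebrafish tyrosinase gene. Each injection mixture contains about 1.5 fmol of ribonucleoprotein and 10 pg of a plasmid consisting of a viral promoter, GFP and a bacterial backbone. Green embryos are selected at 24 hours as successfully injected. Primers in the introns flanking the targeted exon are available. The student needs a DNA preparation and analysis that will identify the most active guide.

The plasmid in this experiment carries no tyrosinase sequence. It only marks injected embryos, and every template that the primers recognize is chromosomal.

This matters because injected plasmid can distort an indel measurement when it carries the target itself. Copies left in the cytoplasm appear to go largely unedited, yet they amplify alongside nuclear copies and lower the apparent editing. Such targets call for nuclei purified through sucrose and roughly twice as much ribonucleoprotein. Here, cytoplasmic plasmid contributes nothing to the amplicon, so whole-embryo lysis at the existing dose is appropriate.

The student should proceed as follows.

1. Collect 20 green embryos for each guide, applying the same selection standard to every batch. Collect uninjected siblings as a reference.
2. Remove the chorions, rinse the embryos and draw off the liquid.
3. Add 400 µL of 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K to each pool.
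4. Digest at 55°C for 2–3 hours with occasional mixing. Heat to 95°C for 10 minutes so that the protease cannot destroy the polymerase.
5. Amplify about 600 bp around the cut site, using 3 µL of lysate in a 30 µL reaction. Confirm a single band on a gel.
6. Purify and Sanger sequence the products. Check that the reference trace is clean, since natural insertions or deletions can complicate the analysis.
7. Compare each injected sample with the reference in TIDE, and rank the guides by indel frequency.

The ranking describes relative activity at equal doses. If all four guides approach saturation, repeat with less ribonucleoprotein to separate them. A guide that scores poorly in well-injected embryos with clean traces can reasonably be set aside as weak.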